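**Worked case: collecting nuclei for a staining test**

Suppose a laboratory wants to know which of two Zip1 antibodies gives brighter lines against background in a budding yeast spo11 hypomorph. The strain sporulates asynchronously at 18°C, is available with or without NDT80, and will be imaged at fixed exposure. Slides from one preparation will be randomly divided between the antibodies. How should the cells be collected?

The convenient choice is to let cells accumulate at a block, but a defect can shrink while its measurement is postponed. Prolonged ndt80 arrest greatly increases synapsis in some weak spo11 mutants, probably by allowing more breaks, and does little for others. Comparisons between alleles therefore need unarrested nuclei, identified by Red1.

For that distortion to matter, the groups being compared must recover unequally, or the amount of synapsis must itself be the answer. Here, both antibodies receive the same material. Any additional complex simply gives both more to stain.

Use the ndt80Δ strain and harvest at about 48 hours. Prepare one batch of spreads, divide the slides as planned, and choose the antibody with the higher ratio of line intensity to background.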